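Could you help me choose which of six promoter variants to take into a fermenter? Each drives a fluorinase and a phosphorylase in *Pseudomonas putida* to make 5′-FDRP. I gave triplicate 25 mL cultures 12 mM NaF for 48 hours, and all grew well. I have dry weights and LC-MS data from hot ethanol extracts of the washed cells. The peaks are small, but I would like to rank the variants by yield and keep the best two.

Measure 5′-FDRP in the spent medium before you rank anything, repeating the cultures if you discarded it. After two days in fluoride, most of this product is likely to be outside the cells. Its charge only stops it diffusing across an intact bilayer, and fluoride can damage membranes while cultures grow well. Your present ranking could simply reward the variant that retains the most.

1. Collect medium, wash, and pellet from the same volume of each culture. Prepare submicromolar standards in spent medium from a nonproducer.
2. Spike parallel samples before processing to find the fraction recovered, since hot ethanol and drying could lose product.
3. Calculate each amount as concentration times volume divided by recovery.
4. Add the three amounts and divide by the dry weight of the cells sampled.
5. Advance the two variants with the highest totals, retesting any whose differences fall within replicate scatter.

Plan to sample the fermenter liquid too. Whether the product leaks or is exported is unsettled, but ranking by totals works in either case.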